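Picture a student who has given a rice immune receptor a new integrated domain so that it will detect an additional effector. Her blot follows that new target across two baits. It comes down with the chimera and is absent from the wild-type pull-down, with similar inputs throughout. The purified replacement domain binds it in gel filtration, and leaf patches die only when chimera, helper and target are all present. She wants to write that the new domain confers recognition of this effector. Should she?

The empty wild-type lane is what an experienced eye goes to first. We distrust a band after a domain swap when the unchanged parts of the receptor could be holding the effector, as can happen with the receptor's original partner. Sorting that out takes a domain deletion. Here, however, the wild type carries all those same parts and fails to recover her target. The association arrived with the new domain, and both direct binding and activation agree with it. She can take the blot at face value and write her sentence.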